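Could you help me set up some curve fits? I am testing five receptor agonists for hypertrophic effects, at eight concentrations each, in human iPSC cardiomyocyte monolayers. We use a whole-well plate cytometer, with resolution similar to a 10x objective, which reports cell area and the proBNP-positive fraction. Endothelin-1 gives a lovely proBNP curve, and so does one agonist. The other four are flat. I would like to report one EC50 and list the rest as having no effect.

Hold those four until you have measured their mRNA responses. Your cytometer uses the same signals as low-power microscopy, which can stay at baseline in these cells despite a two- to fivefold transcript increase. An agonist that plateaus there could look flat at every concentration.

1. Repeat all five series over their nontoxic ranges for 24 hours, serum-free, using cells aged at least 30 days from four or five differentiations.
2. Alongside vehicle and endothelin-1, add 10 nM bryostatin-1 to represent a modest response.
3. Run qPCR for NPPA and NPPB. Subtract the mean of two reference Cq values to obtain ΔCq, then compute 2^−(ΔCq treated − ΔCq vehicle), giving one value per differentiation and dose.
4. Choose a cutoff from your vehicle noise. Write "no effect" only where both controls work and both genes' upper confidence bounds remain beneath it throughout the series. Repeat doubtful cases.

Label your existing EC50 as specific to proBNP staining. I cannot vouch for your instrument's sensitivity, so scan bryostatin-1 wells too. Unless it detects them consistently, its flat curves cannot exclude activity.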